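Yeast geneticists might expect any mutant with restored wall chitin to stop growing on the dye calcofluor. On rich medium, however, a moderate dose misses partial restoration, and a high dose can inhibit unrelated mutants. Too gentle a test hides weak responders, while too harsh a test loses specificity.

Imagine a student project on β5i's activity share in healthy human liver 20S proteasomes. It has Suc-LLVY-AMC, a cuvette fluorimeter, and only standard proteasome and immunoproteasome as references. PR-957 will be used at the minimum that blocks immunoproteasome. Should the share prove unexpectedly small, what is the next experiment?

A cutoff drawn from the strongest positive may exclude real but weaker ones. Match the parts:

- Strongly restored yeast: immunoproteasome.
- Partly restored yeast: intermediates, miscounted as standard, which lowers the β5i estimate.
- Unrelated mutants: β5, inhibited by excess drug.

Changing the medium helps with yeast, but here the dose must change.

Limited evidence from engineered cells shows that β1–β2–β5i needs more PR-957 than other β5i subtypes, making it the proper calibrator. Lacking it, titrate the sample and both references from 10 nM to 10 µM. A continued decline after immunoproteasome is blocked, before standard responds, suggests intermediates. Use the highest dose that spares standard proteasome, and report the β5i share as a lower bound.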